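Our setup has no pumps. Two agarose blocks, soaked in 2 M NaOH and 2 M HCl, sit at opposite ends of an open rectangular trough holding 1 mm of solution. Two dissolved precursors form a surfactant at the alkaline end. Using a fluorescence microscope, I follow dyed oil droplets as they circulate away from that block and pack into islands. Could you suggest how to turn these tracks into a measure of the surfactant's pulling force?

First establish that the surfactant is pulling. Even without pumps, your blocks release dense solutions that may circulate a layer this deep, so movement away from the alkaline end does not identify Marangoni flow.

Keep both blocks and the depth unchanged, and omit each precursor in turn. Compare two-minute velocity averages, and score islands separately. Circulation surviving both omissions does not need the product, even if islands do. Convert tracks to force only after isolating a surfactant contribution. To test buoyancy, match the soaking solutions and bath in density; buoyant flow should weaken.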